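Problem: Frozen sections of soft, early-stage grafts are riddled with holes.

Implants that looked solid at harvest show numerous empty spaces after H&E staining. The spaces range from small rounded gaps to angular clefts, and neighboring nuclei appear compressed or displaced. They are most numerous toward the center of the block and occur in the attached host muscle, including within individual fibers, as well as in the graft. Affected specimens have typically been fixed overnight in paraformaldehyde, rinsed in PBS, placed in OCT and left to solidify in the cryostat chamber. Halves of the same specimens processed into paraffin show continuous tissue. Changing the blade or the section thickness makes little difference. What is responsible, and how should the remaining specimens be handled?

This is ice crystal damage from slow freezing without cryoprotection. Holes within muscle fibers and intact paraffin halves are the giveaways.

For the remaining specimens:

1. After fixing and rinsing, transfer to 15% and then 30% sucrose in PBS at 4°C until they sink, usually overnight each. Fatty grafts may never sink.
2. Blot, then equilibrate in OCT for 30 to 60 minutes.
3. Freeze in a small mold in isopentane chilled with dry ice or liquid nitrogen.
4. Store sealed at −80°C and section near −20°C.

Try one spare piece first, using its muscle to judge success. Refreezing will not repair existing holes, so use the paraffin halves for those specimens, and avoid scoring the gaps as fat.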